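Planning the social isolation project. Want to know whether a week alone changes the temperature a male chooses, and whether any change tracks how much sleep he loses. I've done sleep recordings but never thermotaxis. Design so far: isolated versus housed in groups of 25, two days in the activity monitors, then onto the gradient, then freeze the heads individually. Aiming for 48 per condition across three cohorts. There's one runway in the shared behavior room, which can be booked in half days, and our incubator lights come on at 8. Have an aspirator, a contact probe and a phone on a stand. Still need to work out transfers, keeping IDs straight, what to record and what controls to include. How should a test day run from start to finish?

I'd test each fly alone for three minutes and take one reading. Single flies settle in about that time, so you shouldn't need the 20 to 30 minutes used for groups. Use a fixed window such as 2 to 4 pm, alternating conditions because preference rises through the day. With one to two minutes of handling, your runway fits 24 to 30 flies, so a cohort of 32 takes two afternoons. Stagger the start of isolation so everyone has identical timing.

Settling time may differ with your runway or after isolation, so pilot with about a dozen spare males per condition, reading at 3, 10 and 20 minutes. Lengthen the trial only if the drift matters against an effect of perhaps 1°C. If so, add days or lanes with opaque dividers.

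Arrive at 1 and let the plate stabilize at about 18 to 30°C. Tape your probe down at five or six marked positions with the lid on to map temperature. Fix the phone overhead with focus and exposure locked, a ruler in view and dim, even lighting.

Give each fly one ID linking its monitor channel, video and prelabeled freezer tube, and have someone code the conditions. Leave flies on food until their turn, then aspirate them in without anesthesia, filming the ID card first. Record cohort, age, loading time, room temperature, humidity and any mishaps.

Convert each fly's position at three minutes to temperature using your map, and take that as its preference. Keep the video for distance walked, and decide beforehand how to treat flies immobilized at the cold end. Aspirate each into its tube and freeze on dry ice after a consistent delay. Store at minus 80°C and remove heads frozen, one at a time. Wipe the lane with 70% ethanol, let it dry and recheck temperatures between runs.

Run extra males from both conditions on a uniform 25°C plate to reveal position bias. Also test some straight from their housing, because two days in monitors isolates your grouped males too and could shrink the effect. Analyze preference against condition, cohort and test time, then add sleep to see whether they're related within conditions. Without a baseline recording, you're measuring sleep relative to grouped controls, rather than each male's own loss.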